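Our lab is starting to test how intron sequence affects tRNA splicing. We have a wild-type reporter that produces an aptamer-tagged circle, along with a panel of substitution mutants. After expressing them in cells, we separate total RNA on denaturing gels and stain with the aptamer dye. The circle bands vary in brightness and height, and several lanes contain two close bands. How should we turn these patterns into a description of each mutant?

Patterns like these arise because a circle's migration depends on its shape as well as its length, and some folding can survive urea. Intronic substitutions end up in the circle, where they can slow it without changing the junction. Two bands can also share one junction. Sorting mutants by band height could therefore invent splicing defects.

Record each shift as unexplained until you have its sequence. Write out the circle expected from unchanged cuts, reverse transcribe, and amplify with divergent primers. Sequence wild type and every shifted mutant, using several clones or separately excised bands for doublets. Align each to its own precursor and look for gained exon bases or missing intron bases. Where junctions match, report no detected change in splice sites. Conformation and modification are then the leading possibilities, though neither is established, and little is known about how common such shifts are.

Score efficiency separately as circle / (circle + precursor) across biological replicates. Include a loading control to catch unstable precursors, and compare aptamer and total RNA staining of in vitro transcripts to catch dimmed aptamers.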